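A virologist who dyes a preparation of virus-like particles naturally assumes that its glow comes from them. Yet a minority of cell-derived vesicles, purified alongside, can carry nearly all the dye. A bulk reading exaggerates its intended subject whenever something else contributes.

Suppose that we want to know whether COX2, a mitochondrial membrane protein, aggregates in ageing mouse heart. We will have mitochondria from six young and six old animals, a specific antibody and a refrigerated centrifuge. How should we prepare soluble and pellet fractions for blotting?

| Role | Dyed particles | Heart mitochondria |
|---|---|---|
| Bulk reading | All dye | All pelleted COX2 |
| Intended subject | Virus-like particles | Resistant aggregates |
| Other contributor | Vesicles | Easily dispersed material |

**Prediction.** Mild detergent alone may exaggerate aggregation. In cells depleted of the protease LONP1, sonication frees most pelleting COX2, probably from membranes or loose aggregates, while aggregated matrix proteins resist. Heart needs its own check.

**Method.** A blot cannot inspect particles individually, so separate the contributors physically. Extract at 1 mg/mL in 1.5% dodecyl maltoside for 30 minutes on ice. Sonicate half, starting with eight 5-second pulses on ice, then spin both halves at 20,000 × g for 15 minutes. A known aggregate should still pellet, and the membrane protein VDAC should dissolve. Infer aggregation only if the old hearts' excess withstands sonication.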